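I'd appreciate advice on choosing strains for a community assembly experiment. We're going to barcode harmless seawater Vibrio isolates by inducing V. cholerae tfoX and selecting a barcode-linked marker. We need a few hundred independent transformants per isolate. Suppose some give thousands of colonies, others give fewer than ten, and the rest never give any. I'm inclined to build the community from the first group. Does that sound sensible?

Give the middle group another test before dropping it. TfoX needs QstR alongside it, so a tfoX-only screen can underrate isolates in which QstR is limiting.

Introduce an inducible tfoX-qstR plasmid, such as pCS32, into those isolates and compare it with tfoX alone. Induce independent cultures at 30°C with 100 μM IPTG, then add 300 ng linear donor in 28 g/liter Instant Ocean. Include no-DNA tubes and one of your best transformers, and calculate resistant colonies per viable cell. A hundredfold rise is possible and would bring you into range, but only the comparison will show which isolates respond.

Where both frequencies stay low, test a plasmid-cured copy with the PluxCDABE-gfp quorum reporter. If it is dim beside a quorum-proficient strain and its LuxR-type regulator is intact, delete luxO and continue tfoX induction.

Record the colony-free group as below detection and set it aside, without expecting qstR to rescue it. Barcode the strong group using tfoX alone, and add every weak isolate that you can bring up to your target.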